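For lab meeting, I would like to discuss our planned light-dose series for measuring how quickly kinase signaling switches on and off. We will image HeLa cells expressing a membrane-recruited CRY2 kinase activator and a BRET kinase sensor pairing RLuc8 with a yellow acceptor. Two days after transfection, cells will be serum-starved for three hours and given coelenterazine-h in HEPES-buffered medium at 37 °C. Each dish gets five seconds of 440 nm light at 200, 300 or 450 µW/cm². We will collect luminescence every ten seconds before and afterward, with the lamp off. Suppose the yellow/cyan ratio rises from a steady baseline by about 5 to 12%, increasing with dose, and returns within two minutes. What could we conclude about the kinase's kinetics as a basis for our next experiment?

It is tempting to read the rise as the kinase switching on and the fall as it switching off. Even with a real response, though, we would be watching CRY2 recruitment, phosphorylation and sensor dephosphorylation together, and ten-second sampling could miss much of the rise.

Could the ratio move for another reason? The steady baseline argues against temperature drift or ongoing substrate decay, and it suggests that any CRY2 activation by the luciferase has settled. With the lamp off, we are not directly exciting the acceptor during collection. These doses should cause negligible heating, and ordinary acceptor bleaching would lower the ratio.

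The recovery is more troubling. Standard CRY2 takes several minutes to revert in the dark, so our activator should still be substantially recruited when the signal has returned to baseline. Negative feedback or a fast CRY2 variant could explain that, but we have established neither.

Meanwhile, the pulse also illuminates the reporter. Coelenterazine-h absorbs near 440 nm, and yellow fluorescent proteins can switch reversibly between dark and bright states under violet or blue light. Simple substrate loss should dim both channels together, but it could shift the ratio if background subtraction is imperfect or the channels are read sequentially. A temporarily larger pool of functional acceptor could raise it directly. Either effect could grow with dose and fade in darkness, so dose dependence and reversibility do not distinguish these possible artifacts from signaling.

We should therefore report a reversible, light-dependent change in the BRET ratio and assign no kinase rates yet. Our next experiment should repeat the same dose series with a kinase-dead version of the activator alongside the active one, matching sensor expression and inspecting the two raw channels. If the transient persists, it does not require our activator's signaling. If it disappears, we can treat it as a pathway response, still filtered through CRY2 and the sensor. The quick recovery makes us lean toward some direct light effect on the reporter, but only with modest confidence until we see that control.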